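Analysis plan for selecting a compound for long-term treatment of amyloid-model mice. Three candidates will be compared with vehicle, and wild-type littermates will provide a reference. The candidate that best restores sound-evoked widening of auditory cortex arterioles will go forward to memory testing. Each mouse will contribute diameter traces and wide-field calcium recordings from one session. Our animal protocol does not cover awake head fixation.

**Eligible sessions.** Only recordings made under about 1% isoflurane, without chlorprothixene at any stage, will enter the ranking. The sedative can suppress dilation so thoroughly that healthy, diseased and treated mice look alike, despite near-normal calcium responses. Low-dose isoflurane slows dilation but retains or enlarges it, whereas doses beyond roughly 1.5% reportedly blunt it. Induction will be brief, dosing identical across groups, and resting diameter stable before recording.

**Validation.** Published experience is mixed and may not extend to this model or these compounds. We will pilot them and require wild-type dilation to clearly exceed silent-trial fluctuations. Intact calcium signals will not satisfy this requirement. If it is not met, no candidate will be rejected.

**Outcome.** The stimulus will be 2 seconds of 80 dB white noise, with trial spacing and peak window fixed from anaesthetised pilots. For arterioles matched in size and depth, trial-averaged dilation will be 100 × (peak − baseline) / baseline. Baseline diameter, onset and peak time will also be reported.

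**Decision.** Candidates will be ranked by improvement over vehicle, using one mean per mouse. Conclusions will apply to anaesthetised animals.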